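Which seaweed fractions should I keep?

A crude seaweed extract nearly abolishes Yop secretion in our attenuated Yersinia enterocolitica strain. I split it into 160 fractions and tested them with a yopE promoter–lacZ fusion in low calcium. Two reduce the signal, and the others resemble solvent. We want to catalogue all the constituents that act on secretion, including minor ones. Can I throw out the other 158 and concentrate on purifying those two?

Keep them until you have tested what the bacteria export with each of the 160. A minor constituent might reduce secretion by only a third to a half, and that can leave lacZ unchanged. The promoter responds through feedback that seems to need something like a 70% block, so accepting smaller dips probably won't help.

Treat a YopM–β-lactamase derivative with each fraction in low calcium for two hours at 37 °C. Spin down, react 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin for 30 minutes, and record absorbance (A) at 490 nm. Subtract fraction-only blanks, because seaweed pigments can absorb there, and correct for cell density. With a secretion-null strain as the baseline, inhibition is 1 − (A_fraction − A_null)/(A_solvent − A_null).

Follow any fraction that reliably gives about 30% or more, whatever lacZ says. Make sure it neither harms the bacteria nor inhibits β-lactamase, and verify it on gels.

The 70% figure is only loosely supported. You can check it by diluting your crude extract and comparing lacZ activity with secreted bands.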